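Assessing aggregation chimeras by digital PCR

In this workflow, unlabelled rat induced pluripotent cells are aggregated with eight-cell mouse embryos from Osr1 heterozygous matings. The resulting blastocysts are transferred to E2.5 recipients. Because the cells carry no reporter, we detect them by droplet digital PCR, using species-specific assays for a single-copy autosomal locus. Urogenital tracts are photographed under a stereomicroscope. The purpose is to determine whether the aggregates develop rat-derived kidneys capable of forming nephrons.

1. Recover embryos eleven days after transfer, at E13.5. Expect rescue to require roughly 30–40% rat cells in the tail, a level that appears incompatible with life after E14.5. Aggregation offers no known escape, so older litters may contain only failures.
2. Score viability and kidney number, and genotype with mouse-specific assays. Missing kidneys alone do not identify a null.
3. Calculate tail chimerism as 100 × rat copies / (rat copies + mouse copies). Sample tail because it reflects kidney contribution, which lung does not.
4. Chart kidney number against chimerism by genotype. The guide figure rests on sparse flow cytometry data, so establish where rescue starts with this assay.
5. State the share of live null chimeras with kidneys above and below that point. Treat absent kidneys as inconclusive if no null approaches 30–40%.
6. Explant some rudiments onto filters in DMEM with 10% serum for five to seven days before WT1, PAX2 and LTL staining. Culture provides the time the embryo cannot.
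7. Test others by species-specific RT-qPCR, because photographs cannot show origin.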